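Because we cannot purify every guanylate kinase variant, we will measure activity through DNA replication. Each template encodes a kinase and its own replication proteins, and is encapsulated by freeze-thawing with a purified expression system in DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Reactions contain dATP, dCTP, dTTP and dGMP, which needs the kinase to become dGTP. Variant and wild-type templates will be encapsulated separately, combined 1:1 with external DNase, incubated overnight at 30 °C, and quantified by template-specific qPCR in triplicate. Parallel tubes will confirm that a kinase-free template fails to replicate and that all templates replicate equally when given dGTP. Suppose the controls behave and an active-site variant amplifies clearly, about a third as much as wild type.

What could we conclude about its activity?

The qPCR counts variant DNA that was protected from DNase. Its increase shows that dGTP was available inside those liposomes, but crediting the variant requires that the nucleotide was phosphorylated there, and wild-type liposomes share the tube overnight.

Background kinase activity or contaminating dGTP would also support the kinase-free template, so its failure rules those out. Equal replication with dGTP likewise removes differences in template copying or detection. External DNase stops unencapsulated templates from contributing, but does nothing to stop nucleotides moving.

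Could they move? An intact phospholipid bilayer is a strong barrier to charged dGDP and dGTP. However, freeze-thawed vesicles in a concentrated mixture of proteins and magnesium can have transient defects that pass small molecules while retaining DNA and enzymes. Dilution outside would help, but the same defects would admit any external dGMP to wild-type liposomes, letting them keep supplying product. The demand is also modest. For illustration, a hundred copies of a five-kilobase template need about 250,000 guanine nucleotides, roughly 12 micromolar in a vesicle four micrometres across. A hundred kinase molecules turning over ten times a second make that much in about four minutes. Slow exchange overnight could therefore feed a dead variant. The kinase-free control cannot reveal this, because its separate tube contains no producer.

Even with sealed compartments, a third of the DNA would not mean a third of the catalytic rate. Replication can grow exponentially and then plateau, and kinase output also depends on expression and folding.

I would conclude that residual activity has not been established, since the variant could be inactive and living on its neighbours' product. I cannot say how leaky these liposomes are, but I am sure these controls leave that risk open. I would encapsulate the kinase-free template separately and mix it 1:1 with wild-type liposomes, and also incubate the variant alone. Amplification above that mixed baseline in the original assay, together with replication alone, would demonstrate activity of its own.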